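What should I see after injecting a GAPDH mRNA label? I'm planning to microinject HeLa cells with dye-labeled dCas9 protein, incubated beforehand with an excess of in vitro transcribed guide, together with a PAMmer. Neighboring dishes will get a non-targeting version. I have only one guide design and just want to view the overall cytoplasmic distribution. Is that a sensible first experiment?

Yes. A single U6 cassette can give too little relocation in cells stably making fluorescent dCas9 from a strong promoter, and that is when tandem cassettes are worth building. Your protein arrives already carrying its guide, so cassette number doesn't apply.

If the spacer works, expect broad cytoplasmic labeling, probably without distinct single molecules. Injection itself can leave fluorescence in the cytoplasm, so compare absolute intensity and the cytoplasm-to-nucleus ratio with equally injected non-targeting cells, and confirm with smFISH. Go ahead with your one guide.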